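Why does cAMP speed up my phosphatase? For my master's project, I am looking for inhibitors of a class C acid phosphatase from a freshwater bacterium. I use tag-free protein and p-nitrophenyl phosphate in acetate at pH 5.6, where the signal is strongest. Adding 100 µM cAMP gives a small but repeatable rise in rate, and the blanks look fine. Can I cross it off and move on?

Best answer: Whether a compound activates or inhibits an acid phosphatase can depend on the assay pH. Your increase hints that cAMP interacts with the enzyme, and it could still be an inhibitor at pH 8, so keep it for now.

Set up a cAMP dilution series, up to 1 mM, in your acetate buffer and in Tris at pH 8 with the same additives. Expect less activity in Tris, and compensate with extra enzyme or time while keeping product formation linear. Stop each 60 µL sample with 100 µL of 3 M NaOH, because raw nitrophenol absorbance is not comparable across pH. Read at 405 nm, remove the no-enzyme background, and express each rate as a fraction of the no-cAMP rate in that buffer.

A fraction reliably below one at either pH counts as a hit. Verify it there with several substrate concentrations and another buffer. This flip is known from very limited evidence, so I can't promise it. Give your other rejected compounds the same two-pH test, too.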